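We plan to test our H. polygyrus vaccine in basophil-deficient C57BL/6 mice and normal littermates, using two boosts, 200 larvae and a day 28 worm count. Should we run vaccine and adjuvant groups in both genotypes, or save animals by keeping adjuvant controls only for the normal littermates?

Best answer: Both layouts send immune-deficient mice through gut-wall injury before anything is counted. If the missing cells are needed to survive that injury, a control group can disappear. That can happen with impaired monocyte recruitment, as unvaccinated CCR2 knockouts may die with intestinal bleeding on days 7–9.

Your mice lack basophils, however, and the ordinary design is suitable for that deficiency, with no comparable deaths reported after challenge. The fourth group also tells you whether basophils affect worm burden without vaccination, which three groups cannot.

Run all four. Calculate protection within each genotype as 1 − (vaccinated mean / control mean), and test the genotype-by-vaccination interaction on the day 28 counts.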